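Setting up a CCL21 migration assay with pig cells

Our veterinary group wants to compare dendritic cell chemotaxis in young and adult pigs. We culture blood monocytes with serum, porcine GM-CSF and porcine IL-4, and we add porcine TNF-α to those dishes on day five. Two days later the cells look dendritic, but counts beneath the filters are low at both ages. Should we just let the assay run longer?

A longer run may only collect more randomly moving cells. I would first test whether leftover IL-4 is limiting maturation. In human monocyte-derived cells given TNF-α alone, it reduces the CCL21 receptor CCR7, even at 1 ng/mL. That evidence is slim and does not establish the same behavior in pigs, so make a paired check.

On day five, gather each animal's cells, including the nonadherent ones, and spin off the old medium. Wash them three times in ample plain RPMI, because a partial exchange leaves too much behind. Divide them between fresh medium with GM-CSF and TNF-α only, and the same medium with your usual IL-4. The human recipe uses RPMI, 10% serum, 1000 U/mL GM-CSF and 20 ng/mL TNF-α for 48 hours, although porcine reagents may need titrating.

Check viability, then allow five hours for migration through 8 µm pores. For each arm, calculate specific migration as 100 × (cells crossing toward CCL21 − cells crossing toward medium) / cells loaded. If withdrawal consistently helps, adopt it for both age groups.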